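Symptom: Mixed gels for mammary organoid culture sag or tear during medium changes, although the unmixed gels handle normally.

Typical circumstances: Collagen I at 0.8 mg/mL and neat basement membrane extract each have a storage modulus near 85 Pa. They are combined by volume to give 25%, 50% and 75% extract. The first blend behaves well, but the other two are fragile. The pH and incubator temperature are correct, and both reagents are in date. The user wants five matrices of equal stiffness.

The usual response is to blame the preparation and remake the same blends, assuming that two 85 Pa gels must give an 85 Pa mixture. That assumption fails because each ingredient dilutes the other, and stiffness drops faster than concentration. Collagen at half strength keeps only about a quarter to an eighth of its modulus. The extract may also interrupt fibril junctions while being too dilute to make up the loss. Stiffness therefore tends to hold at 25% extract and sink below both pure gels at 50–75%.

Work through these steps.

1. Write down the collagen actually present. These blends contain 0.6, 0.4 and 0.2 mg/mL.

2. Estimate the effect of dilution alone with G′(f) = Gc(1−f)^a + Ge·f^b. Here f is the extract fraction, Gc and Ge are the pure moduli, and a and b are the log-log slopes of modulus against concentration for each ingredient. Setting both to two gives about 43 Pa at the midpoint. This estimate is unvalidated and may overstate softening at 25%.

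3. Measure every blend, which is the step that matters most. Use one extract lot and at least three replicates. Gel each on the rheometer at 37 °C for 30 minutes, then record G′ at 1 Hz and 1% strain. Results above the estimate point to reinforcement, and results below it point to interference.

4. Inspect fibril length and branching by confocal reflection, beside collagen diluted equally with buffer. Pure extract normally shows no fibrils.

5. Mark organoid results from soft blends as confounded by simultaneous changes in ligands, mechanics and connectivity. Reformulate from concentrated collagen so that its final concentration stays fixed, and remeasure, since extract may now stiffen the gel.

The expected pattern rests on narrow evidence. Your collagen source, concentration and extract lot may move the dip or change its depth.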